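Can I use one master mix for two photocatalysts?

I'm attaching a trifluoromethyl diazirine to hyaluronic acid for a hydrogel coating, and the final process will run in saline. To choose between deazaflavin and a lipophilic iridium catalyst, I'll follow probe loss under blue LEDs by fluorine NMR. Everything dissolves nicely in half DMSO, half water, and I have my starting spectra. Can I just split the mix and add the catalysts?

Make a separate mix for deazaflavin, using buffered saline plus whatever DMSO your stocks bring along. Around 2% is tolerated, though no upper limit is established. Once the LEDs come on, deazaflavin starts making dimethyl sulfone out of DMSO, and that chemistry wears the catalyst out early. Your master mix could therefore lead you to discard something that works well in your actual saline process. Keep the half-DMSO mix for iridium, which needs it to dissolve. To see how much this matters with your probe, light deazaflavin in both mixes side by side.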